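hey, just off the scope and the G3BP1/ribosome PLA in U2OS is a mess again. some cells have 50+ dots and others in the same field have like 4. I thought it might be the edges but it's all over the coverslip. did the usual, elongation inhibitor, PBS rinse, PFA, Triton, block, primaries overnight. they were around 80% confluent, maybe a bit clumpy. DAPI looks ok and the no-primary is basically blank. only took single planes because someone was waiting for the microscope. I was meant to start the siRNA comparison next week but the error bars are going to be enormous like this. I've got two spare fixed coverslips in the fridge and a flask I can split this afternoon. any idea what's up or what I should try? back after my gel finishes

My first suspect is the single planes. Clumpy cells sit at different heights, so one slice can catch plenty of cytoplasm in one cell and mostly nucleus in its neighbour. Reimage today's slide with full z-stacks at 0.5 µm steps and count dots per cell area or volume. If the spread collapses, you've solved it without more reagent.

If low cells remain and sit inside clumps, it's probably uneven reagent access. Either way, split that flask to a proper single-cell suspension and seed for 50% confluence at fixation. Permeabilise with 0.2% Triton for ten minutes and keep coverslips fully covered throughout.

The third possibility is real variation in G3BP1, through expression or stress granules. Stain one spare by ordinary immunofluorescence with both primaries. Both being dim in clumps suggests access, whereas G3BP1 alone varying suggests biology. Cycloheximide and emetine suppress granules, so those are less likely if you used either, but keep the timing fixed and the rinse warm and brief. Emetine or long, high-dose cycloheximide can lower some proteins' PLA signal with ribosomes, though that's less likely to explain patchiness. If that's your usual, compare it with vehicle and 100 µg/ml cycloheximide for 15 minutes on the new cells. Save the other spare for a single-primary PLA control, which tests background better than no-primary.

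I'd keep next week's slot if the stacks look better. Count about 100 cells per condition and calculate error bars from three independent experiments, where cell scatter matters much less. If it stays patchy, add a G3BP1 counterstain and normalise each cell to that.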